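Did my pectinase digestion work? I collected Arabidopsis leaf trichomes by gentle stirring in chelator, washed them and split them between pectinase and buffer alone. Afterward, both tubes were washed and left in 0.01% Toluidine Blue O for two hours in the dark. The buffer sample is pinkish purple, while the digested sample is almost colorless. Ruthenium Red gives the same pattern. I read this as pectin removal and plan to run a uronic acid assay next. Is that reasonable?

Your two hours in the dye is the detail that matters, and it supports your reading. Stirred trichomes can look deceptively empty after the five minutes that suffices for vortexed ones, probably because dye is slow to enter an undamaged wall. They should get about an hour before anyone interprets paleness. You are well past that, and your buffer sample shows that cells from this very batch take up color under your conditions.

Ruthenium Red points the same way. It normally colors both stirred and vortexed trichomes, so weak color after digestion is further reason to suspect depletion. I see no need to repeat the staining.

Go ahead with the assay. Wash both samples well to remove released fragments, analyze equal numbers of trichomes against galacturonic acid standards, and include independent digestions. Count pinkish purple, faint and clear cells in your existing images as well.

For now, describe the staining as consistent with pectin removal relative to the buffer control. Let the chemistry establish how much was removed, since color cannot tell you that.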